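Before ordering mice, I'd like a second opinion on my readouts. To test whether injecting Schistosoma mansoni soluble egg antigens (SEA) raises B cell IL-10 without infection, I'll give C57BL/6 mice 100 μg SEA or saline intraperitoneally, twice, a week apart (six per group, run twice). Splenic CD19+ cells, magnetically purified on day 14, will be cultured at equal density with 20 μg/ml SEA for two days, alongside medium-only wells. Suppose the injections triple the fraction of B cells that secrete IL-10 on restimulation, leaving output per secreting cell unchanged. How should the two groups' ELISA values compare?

With equal cell numbers, three times as many secreting cells and unchanged output per cell, the SEA group should give about three times as much IL-10.

You might wonder whether any foreign protein would have a similar effect, which saline cannot tell you. That would matter for claiming the response is unique to egg antigens, but your question is whether SEA raises IL-10 without infection, and saline is the right comparison for that. Whatever makes the extra cells secrete, their IL-10 accumulates just the same.

Expect roughly threefold higher ELISA values in restimulated wells from SEA-injected mice, provided both groups read within the standard curve.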